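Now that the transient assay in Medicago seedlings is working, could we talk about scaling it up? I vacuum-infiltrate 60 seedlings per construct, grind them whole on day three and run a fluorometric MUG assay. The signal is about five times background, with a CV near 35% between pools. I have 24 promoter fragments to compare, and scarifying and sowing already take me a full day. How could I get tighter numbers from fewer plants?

I'd add an internal control, because much of that 35% probably reflects differences in delivery. Put an intron-containing 35S:luciferase on the same T-DNA, ideally well away from the test promoter so that its enhancer has less influence, and report GUS divided by luciferase. If recloning 24 constructs is too much, mix in a second strain carrying it at a fixed ratio, say one part to four, with the total OD600 constant. Grind in a lysis buffer compatible with both assays, since the sarkosyl in standard GUS buffer can inactivate luciferase.

Next, raise the signal. Stain a few seedlings with X-Gluc and harvest only the responsive part, often the cotyledons, so that the rest doesn't dilute it. Take MUG rates from three or four time points, and make sure your GUS has an intron, as bacterial expression can distort the comparison.

Pilot this with one strong and one weak promoter, using six pools of five seedlings each. If normalising brings the CV to about 20%, use two such pools per construct on each of three days, which halves your plants to 30 per construct. That should resolve twofold differences, though 20 to 30% differences will need more replication. Include promoterless and reference constructs in every run, and randomise the infiltration order. If the CV doesn't fall, assay one extract repeatedly and compare that with the spread between pools, to separate assay error from grinding and plant variation.

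To save your sowing day, scarify in bulk with concentrated sulfuric acid for five to eight minutes in the fume hood, draw off all the acid and flood with ice-cold water. Sandpaper also works, and lets you store scarified seed dry. Two or three days imbibing at 4 °C gives more uniform seedlings.

If that is still too much work, screen all 24 in Nicotiana benthamiana leaves and confirm the best few in Medicago, provided the regulation you care about isn't legume-specific.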